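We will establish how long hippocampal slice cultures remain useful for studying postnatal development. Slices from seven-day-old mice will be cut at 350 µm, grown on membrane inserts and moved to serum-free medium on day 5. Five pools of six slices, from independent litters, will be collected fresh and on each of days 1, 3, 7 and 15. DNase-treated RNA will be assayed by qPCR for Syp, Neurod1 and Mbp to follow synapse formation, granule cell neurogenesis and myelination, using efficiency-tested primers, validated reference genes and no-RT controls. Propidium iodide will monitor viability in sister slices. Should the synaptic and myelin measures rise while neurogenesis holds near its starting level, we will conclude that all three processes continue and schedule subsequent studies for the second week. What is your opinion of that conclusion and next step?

The conclusion depends on whether each transcript follows the process assigned to it. Slicing causes cell death and reactive gliosis, which alter the mixture of cells contributing RNA. However, your fresh and early samples, validated reference genes and propidium iodide should help separate the initial injury from later trends. The medium change on day 5 coincides with ageing in culture, but that is acceptable when you are evaluating this particular protocol.

Rising Syp and Mbp would be reasonable evidence of continued synaptic and oligodendrocyte maturation. Neither directly demonstrates working synapses or compact myelin, but both processes are expected to advance in these cultures, and an increase at least shows that something is changing in the appropriate direction.

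A steady Neurod1 signal is much weaker evidence. Neurod1 is strongly expressed in differentiating granule cell precursors, but expression also persists in existing granule cells and occurs in hippocampal pyramidal neurons. In RNA from whole slices, those populations could maintain the signal after production of new neurons had largely stopped. Cells born before slicing could also contribute as they mature. This matters because dentate neurogenesis can decline substantially in culture while the rest of the tissue continues developing. Propidium iodide would not reveal the problem, since progenitors can stop dividing or turn towards glial fates without dying. Your predicted result is therefore compatible with both continuing and failed neurogenesis, and the second week is when that distinction is most doubtful.

I am fairly confident that concluding all three processes continue would overreach, with a real risk of scheduling neurogenesis studies after the useful window has closed. I would make one addition: pulse sister slices with EdU early in culture and during the second week, then count dentate cells positive for EdU, Prox1 and doublecortin after the same chase of several days. Schedule synaptic and myelin work for the second week, but let those counts determine the timing of anything requiring neurogenesis.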